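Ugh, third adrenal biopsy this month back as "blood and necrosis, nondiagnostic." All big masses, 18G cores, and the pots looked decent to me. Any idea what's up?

You're most likely sampling the dead center. Big adrenal masses often outgrow their blood supply, and necrotic tissue and clot can make convincing cores. Overlay your needle positions on the contrast CT or PET to check.

Next time, aim for the enhancing or FDG-avid rim and take three or four coaxial cores from different spots, without suction. A touch prep confirms viable cells before you finish. If you were already in the rim, ask for deeper levels and immunostains, then try contrast ultrasound guidance or another disease site. No enhancement anywhere suggests a hematoma.

Before repeating, exclude pheochromocytoma with metanephrines and consider adrenocortical carcinoma, as both bleed and necrose. If either is likely, discuss surgery instead, because biopsy risks a hypertensive crisis or seeding.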